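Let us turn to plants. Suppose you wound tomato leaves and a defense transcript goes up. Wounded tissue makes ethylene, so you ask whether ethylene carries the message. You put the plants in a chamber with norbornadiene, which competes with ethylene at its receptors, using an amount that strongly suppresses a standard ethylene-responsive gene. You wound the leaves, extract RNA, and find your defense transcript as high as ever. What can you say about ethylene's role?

You can say very little yet. Your gene might saturate at a hundredth of the ethylene present, while the standard gene tracks the dose. Removing nine tenths of the signal would then lower the standard and leave yours untouched. So measure your own gene across ethylene doses, down to no response. Then supply enough ethylene to induce it fully and cover what wounding produces, and find a harmless norbornadiene level that returns that same gene to near baseline. Repeat the wounding at that level. Only then does unchanged induction argue against ethylene signaling.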